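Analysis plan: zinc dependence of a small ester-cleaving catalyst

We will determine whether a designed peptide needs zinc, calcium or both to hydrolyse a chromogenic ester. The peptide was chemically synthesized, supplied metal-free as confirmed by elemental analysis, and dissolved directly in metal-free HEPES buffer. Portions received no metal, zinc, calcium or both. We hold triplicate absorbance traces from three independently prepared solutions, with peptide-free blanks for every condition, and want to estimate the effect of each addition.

Metal addition can mislead when an earlier chelation step has left a catalyst damaged or incompletely stripped. The collagenase T peptidase domain, for example, can regain activity with zinc plus calcium after EDTA but not after phenanthroline. That behaviour is not consistent across labs and should be checked with both reagents wherever stripping is used. Our peptide began without metal and never met a chelator, so the standard comparison applies.

1. We will fit the initial linear portion of each trace and subtract its matching blank, because metal salts can affect background hydrolysis.
2. We will convert slopes to rates with a product standard curve and average technical replicates within each solution.
3. Each single-metal effect will be its rate minus the no-metal rate.
4. The interaction will be v(both) − v(zinc) − v(calcium) + v(none).
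5. Confidence intervals will come from a two-factor model with solution as a block.

An increase will be read as activation, and no increase as no detectable activation at that concentration. No chelator comparison is required.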